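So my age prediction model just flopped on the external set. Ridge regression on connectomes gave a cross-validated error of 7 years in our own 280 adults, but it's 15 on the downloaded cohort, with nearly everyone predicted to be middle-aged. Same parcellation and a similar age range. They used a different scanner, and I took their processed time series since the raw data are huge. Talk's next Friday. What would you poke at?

I'd poke at the features first. Predictions bunched around middle age mean the model is returning little beyond its intercept, and my best bet is that their processing differs from yours.

Start by correlating the two cohorts' mean connectomes. A weak match suggests different region ordering, dropped parcels or a different triangle vectorisation, so check that homologous regions are strongly connected in both. Next, overlay edge histograms and time series spectra. A shifted centre suggests global signal regression, while different spectra reveal filtering, whatever the documentation says. Confirm that you used the same correlation estimator, Fisher transform and saved training scaler. If processing differs, match your own data to theirs and retrain.

Then plot predicted against true age. A decent correlation with a shallow slope points to scaling or scanner effects, so try standardising edges within each cohort, which is reasonable if the age distributions match, and report it as adaptation. If there's no correlation, cross-validate ridge within their cohort. Success there implicates transfer, while failure suggests noisy scans or mismatched age labels. Also check that your own feature selection and tuning stayed inside the folds.

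If it's unresolved by Tuesday, run 20 of their raw scans through your pipeline and compare connectomes person by person. For Friday, show the original result, any labelled correction and the error from simply guessing the mean age.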